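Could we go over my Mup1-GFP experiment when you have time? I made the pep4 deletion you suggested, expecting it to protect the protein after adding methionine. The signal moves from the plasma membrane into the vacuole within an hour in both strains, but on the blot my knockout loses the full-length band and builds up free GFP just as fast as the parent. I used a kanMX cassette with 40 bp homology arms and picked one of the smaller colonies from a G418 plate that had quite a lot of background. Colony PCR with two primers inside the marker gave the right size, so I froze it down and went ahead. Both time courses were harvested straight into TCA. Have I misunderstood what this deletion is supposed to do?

You've understood it correctly: Mup1 should still reach the vacuole, but free GFP release should be strongly reduced. Your clone probably still has PEP4. Internal primers only show that kanMX is present, and small colonies on high background are often false positives.

- Test both junctions, pairing flanking genomic primers with kanMX primers, and run a pair inside PEP4, with the parent alongside. A true knockout gives both junctions and no ORF band.
- If it fails, retransform, recover for three to four hours in YPD, and select on fresh 200 µg/mL G418. Restreak and screen about eight large colonies. Amplifying the deletion collection allele with 300 bp flanks improves targeting.
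- If it passes, restreak twice, since protease activity can linger for generations, and confirm that mature CPY is gone by blot before repeating.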